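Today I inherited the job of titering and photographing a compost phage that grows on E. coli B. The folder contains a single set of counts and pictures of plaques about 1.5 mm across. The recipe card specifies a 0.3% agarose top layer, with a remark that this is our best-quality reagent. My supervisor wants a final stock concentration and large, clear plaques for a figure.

The word "agarose" on that card stops me. Even at 0.3%, it can yield fewer plaques than ordinary agar, at half the diameter or less. Returning to standard 0.5–0.75% agar could leave my titer severalfold low, so I will begin with 0.3% agar. The evidence covers little beyond one phage, so I will also plate the same dilutions in 0.2% and 0.5% agar under matched conditions. Once softening no longer lifts the count, I will keep the softest layer that sets and leaves plaques distinct.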